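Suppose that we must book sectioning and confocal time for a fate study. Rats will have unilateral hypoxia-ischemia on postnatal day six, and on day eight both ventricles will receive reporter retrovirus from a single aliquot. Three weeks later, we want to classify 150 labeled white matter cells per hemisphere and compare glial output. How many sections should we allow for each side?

Variation in titer is the familiar concern, but the shared aliquot removes it from the comparison between sides.

The less obvious assumption is that equal input buys an equal pool of things to score. When that pool responds to the treatment, both the sampling budget and any fractions based on it go astray. RNA sequencing has a similar logical weakness: one scaling factor per sample presumes that all genes follow total reads, and those that don't can acquire false correlations.

Here the pool consists of descendants of cells that were accessible and dividing at injection. It is smaller on the injured side, probably because progenitors are killed acutely and the expanding stem cells are too rare to compensate. Booking equal numbers of sections on the strength of normal yield would leave that side short, and its percentages would suggest more cells than exist.

Run a pilot before booking. Harvest 48 hours after injection, and divide the injured labeled count by the contralateral count to get R. Allow about 1/R times as many injured sections. If R were 0.5 and eight sections sufficed contralaterally, you would allow sixteen. Keep spares, since the deficit may deepen. At the endpoint, measure R again in white matter, adjusting for the unequal sampling, and give every fate as a count as well as a fraction.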